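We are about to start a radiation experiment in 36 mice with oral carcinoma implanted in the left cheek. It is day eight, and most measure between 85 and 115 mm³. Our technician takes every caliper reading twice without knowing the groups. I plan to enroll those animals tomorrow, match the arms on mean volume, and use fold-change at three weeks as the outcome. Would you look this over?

Get CT baselines before enrolling. Calipers include cheek muscle, so your readings could come from almost tumor-free mice, even when blinded and duplicated. That hides imbalance and flattens fold-change.

Automatically register each scan to its mirror image and sum the left cheek's excess tissue. Enroll above the imaging floor, randomize within volume blocks, and take ratios only between scans. The evidence is narrow, so check both methods on tumor-free cheeks.

Without imaging, the sensible though untested option is to randomize everyone on a fixed day, compare later absolute volumes, and drop fold-change.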